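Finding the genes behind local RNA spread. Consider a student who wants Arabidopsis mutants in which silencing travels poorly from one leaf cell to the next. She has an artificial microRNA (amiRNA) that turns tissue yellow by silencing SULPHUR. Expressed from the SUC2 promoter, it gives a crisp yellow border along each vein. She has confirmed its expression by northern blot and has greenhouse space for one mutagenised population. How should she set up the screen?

Her most important decision is the promoter, because it determines which cell interface is tested. SUC2 releases the amiRNA into the phloem, largely through primary plasmodesmata, for delivery to young leaves. Yellow borders can therefore persist when secondary plasmodesmata, which form across existing walls, are defective.

She should use the epidermal promoter ATML1. Since the epidermis is nearly colourless, visible bleaching demands passage through secondary plasmodesmata into the mesophyll. A suitable parent is fertile, carries one reporter locus, and has pale blades with green veins. Mesophyll expression of the small RNA-binding protein P19 should reduce its bleaching, whereas binding-defective P19 should not.

In the M2, she should seek partial regreening across the blade, measured as a fall in chlorotic area over rosette area. The strongest candidates retain epidermal silencing and normal AGO1 loading. Some movement mutants also contain less amiRNA, so she should discard none for that reason before comparing mesophyll/epidermis amiRNA ratios with the parent's. A lower ratio points to movement.

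The design's advantage is inferred from very few mutants. Crossing her hits into both reporters would check it.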